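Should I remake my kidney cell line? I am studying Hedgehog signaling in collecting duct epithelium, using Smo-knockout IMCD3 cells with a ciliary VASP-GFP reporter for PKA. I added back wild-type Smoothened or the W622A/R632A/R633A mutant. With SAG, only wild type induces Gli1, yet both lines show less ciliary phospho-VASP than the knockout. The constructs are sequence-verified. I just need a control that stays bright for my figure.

Keep the line, and add A635S. Your triple mutant can suppress this reporter while failing to drive transcription, so remaking it will probably give the same pattern. The reason is unresolved, and Gli1 cannot stand in for the PKA measurement.

A635S puts a serine into the pseudosubstrate, with the idea that PKA will phosphorylate it and let go. Expect weaker suppression, though perhaps not knockout brightness.

Run all four lines with comparable ciliary Smoothened. Use 100 nM SAG for 24 hours, followed by 15 minutes of forskolin, starting at 100 nM and tuning to a midrange response that H89 blocks. Subtract local background in both channels, divide ciliary phospho-VASP by GFP, and compare biological replicate means. Measure Gli1 in sister wells and show both results in your figure. Avoid describing the dim mutant as binding PKA normally, because the stain cannot establish that.

These expectations rest on limited fibroblast work, and other groups' experience is mixed. Confirm that A635S really reads above wild type in IMCD3 before adopting it.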